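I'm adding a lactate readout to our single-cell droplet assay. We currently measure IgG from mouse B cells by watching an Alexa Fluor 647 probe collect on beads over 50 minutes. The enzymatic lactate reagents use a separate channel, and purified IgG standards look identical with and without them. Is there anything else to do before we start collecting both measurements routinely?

Test live cells, including your most activated sample, with and without the lactate reagents, and score whole-droplet fluorescence before calculating secretion. With those reagents, a sizable subset of B cells, sometimes over half, can destroy the dye. Standards miss this because it requires cells, and bead-to-droplet ratios can mask it.

Image every ten minutes throughout. For each occupied droplet, subtract the lowest later intensity from the first, divide by the first and multiply by 100. Flag values exceeding the median plus three standard deviations of occupied droplets without lactate reagents, then check for tracking or stitching faults.

Use nearby empty droplets to assess photobleaching, and cell-free complete mix with lactate to assess the reaction alone. Flagging should fall to baseline with about 10 mM N-acetylcysteine, applied for 30 minutes beforehand and within droplets. That treatment may disturb cells and lactate chemistry, so keep it diagnostic.

Report each condition's flagged fraction and call its IgG unmeasurable. The remainder underrepresents high lactate producers, so compare its secretor frequency and rates with the IgG-only run. Use that run for population IgG if fading is widespread.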